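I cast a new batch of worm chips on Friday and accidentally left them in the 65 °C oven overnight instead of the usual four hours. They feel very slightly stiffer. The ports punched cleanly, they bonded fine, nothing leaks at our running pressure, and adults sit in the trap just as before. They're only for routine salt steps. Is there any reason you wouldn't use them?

No, I'd use them. Overnight at 65 °C is a routine cure for PDMS, and many labs do it deliberately. The slight extra stiffness comes from more complete crosslinking, which, if anything, leaves less uncured material to leach into your solutions.

The things a longer cure could affect are cracking at the ports, bonding and how the trap holds a worm, and you have already checked all three. Stiffness would matter more if the design had flexible membrane valves or delivered calibrated touch stimuli, but it won't affect ordinary salt steps.

Note the cure time in your batch record and run them at your normal pressure, with your usual switching check at the start of the session. If overnight curing suits your schedule better, you can make it your standard.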